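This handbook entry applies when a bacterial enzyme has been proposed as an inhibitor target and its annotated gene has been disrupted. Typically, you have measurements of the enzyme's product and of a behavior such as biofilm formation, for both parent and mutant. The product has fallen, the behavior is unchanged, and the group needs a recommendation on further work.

Such data can arise when one copy makes most of the product and another controls the behavior. In Acinetobacter baumannii, losing the polyphosphate kinase PPK1B lowers polyphosphate but spares biofilm, while losing PPK1A does the reverse. Findings differ between labs, so check your own strain.

1. Search the genome by protein similarity for paralogs and other families making the product, because names miss copies. A sole enzyme removes this concern.
2. Measure product and behavior in each mutant. Keep those with normal product, since they may matter most. If no single mutant changes the behavior, combine mutations to expose redundancy.
3. Match phase variant and passage history, because both affect behavior.
4. Treat all strains with vehicle or an inhibitor verified against each isoform, at a dose sparing growth.
5. Fit phenotype = genotype + treatment + genotype × treatment, with Tukey comparisons. The relevant mutant should resemble the treated parent and fall no further, while remaining above the assay's floor.
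6. Complement to confirm the assignment, and conclude per isoform and endpoint.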